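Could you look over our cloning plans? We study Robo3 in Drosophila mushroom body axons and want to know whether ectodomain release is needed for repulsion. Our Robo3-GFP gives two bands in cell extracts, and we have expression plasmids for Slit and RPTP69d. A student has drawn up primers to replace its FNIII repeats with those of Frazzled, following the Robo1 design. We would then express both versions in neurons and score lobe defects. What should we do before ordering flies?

Change the construct first. That replacement protects Robo1, but in cultured cells it leaves Robo3 cleavage unchanged and removes detectable association with RPTP69d. Because RPTP69d increases the receptor's surface presentation, milder lobe defects could look like a requirement for shedding even while shedding continues. No validated uncleavable Robo3 follows from this, so treat my plan as a proposal.

Begin by finding the cut. Add a distinct extracellular tag to your GFP fusion and probe cells and conditioned medium. Deglycosylate the products and size them against known truncations, or determine the new terminus by mass spectrometry. Test the Robo1 protease with inhibitors and RNAi before assuming it acts here.

Next, design a panel of small deletions or substitutions of unchanged length around that position. Preserve Robo3's own FNIII repeats if you can. Do not assume the stalk is safe, because RPTP69d appears to use its membrane-spanning or adjacent region for binding.

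Put the panel through three tests, expressed at levels similar to wild type:

- **Cleavage must drop.** Divide the GFP fragment signal by the combined fragment and full-length signals. Look for a clear decrease and less released ectodomain.
- **Binding must remain.** Require co-immunoprecipitation with Slit and with RPTP69d. Your student's chimera makes a useful negative control for the latter.
- **Surface regulation must remain.** Stain the extracellular tag without detergent and divide by GFP fluorescence. Adding RPTP69d should produce the same rise as with normal Robo3.

Order flies only for variants meeting all three requirements, and confirm resistance in brain extracts. If resistance always comes with lost binding, your lobe scores cannot isolate the role of shedding.

My warning rests on a single chimera in culture. Its behavior in flies is unestablished, and a swap with other boundaries might work, provided it passes the same tests.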